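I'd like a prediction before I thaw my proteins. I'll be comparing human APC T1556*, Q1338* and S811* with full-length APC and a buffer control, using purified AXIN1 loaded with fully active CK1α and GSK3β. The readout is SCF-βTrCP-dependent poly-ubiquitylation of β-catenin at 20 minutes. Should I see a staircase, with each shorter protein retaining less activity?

You should expect all three slightly below full length, with none clearly above buffer, although two are partly active.

To see which, slow GSK3 without stopping it. Try a CHIR-99021 dilution series plus vehicle on full-length APC and buffer first. For reactions with 5 mM ATP and 150 nM AXIN1-kinase complex, choose 5 µM and quench at 30 minutes. Full length then raises the poly-ubiquitylated fraction about sixfold, T1556* and Q1338* tie at around half that, and S811* adds nothing. Run all five conditions at the dose your pilot favors.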